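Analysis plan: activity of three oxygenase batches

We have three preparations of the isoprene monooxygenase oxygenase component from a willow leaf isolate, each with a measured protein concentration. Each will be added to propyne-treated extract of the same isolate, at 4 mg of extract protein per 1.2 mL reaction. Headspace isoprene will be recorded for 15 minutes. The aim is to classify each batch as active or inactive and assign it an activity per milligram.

The extract is the only source of partner proteins. Excess oxygenase can therefore depress turnover, probably by sequestering them, and a single large dose could misclassify a working batch. We will test 0.1, 0.2, 0.4 and 0.8 mg per reaction, bracketing a provisional ratio of 0.1 mg per mg of extract protein. As little as 1 mg could already fail. Apparent specific activity will be the rate gained over treated extract alone, divided by oxygenase mass, within the proportional range only. Negative batches will be retested at lower doses before classification.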